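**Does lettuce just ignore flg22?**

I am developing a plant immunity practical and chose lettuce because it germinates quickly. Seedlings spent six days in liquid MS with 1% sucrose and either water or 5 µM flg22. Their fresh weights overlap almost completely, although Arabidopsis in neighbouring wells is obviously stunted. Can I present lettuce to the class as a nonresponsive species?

**Best answer:** Check the sugar first. Your Arabidopsis shows that the peptide is active, but it responds despite sucrose and cannot tell you whether the medium suits lettuce. In poppy, 1% sucrose can make responsive seedlings appear insensitive. The evidence for that is limited and may not extend to lettuce, so test it directly.

Prepare liquid MS with vitamins at pH 5.7, with either 0% or 1% sucrose. Give each version water or 5 µM flg22, making four groups of at least eight seedlings. Use 500 µL per well, keep MS strength equal, and leave all wells unrefreshed. Weigh after five to seven days, then repeat from a fresh sowing.

For each medium and run, percent inhibition is 100 × (1 − mean treated weight / mean mock weight). If inhibition appears reliably only without sucrose and the controls stay healthy, use that medium for your class. If neither medium reveals an effect, look for a reactive oxygen burst with luminol on leaf discs before calling even this variety insensitive.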